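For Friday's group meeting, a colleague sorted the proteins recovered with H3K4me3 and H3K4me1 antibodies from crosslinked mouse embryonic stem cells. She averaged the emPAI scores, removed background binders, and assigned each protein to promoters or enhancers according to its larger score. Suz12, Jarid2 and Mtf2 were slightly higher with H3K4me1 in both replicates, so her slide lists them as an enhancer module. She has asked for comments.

A histone pulldown registers the marks on every fragment a protein occupies, including those far from its peak. These three proteins belong to PRC2, which blankets regions around bivalent promoters where H3K4me3 and H3K4me1 are both low. A narrow H3K4me1 lead is thus expected without any enhancer preference. Consistent replicates and subunits merely resample that chromatin.

She should withdraw the module, display the ratios, and flag every PRC1 and PRC2 member as unreliable by name. The slide should say "possibly around repressed promoters" until she has examined ChIP-seq across the domains and their flanks.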